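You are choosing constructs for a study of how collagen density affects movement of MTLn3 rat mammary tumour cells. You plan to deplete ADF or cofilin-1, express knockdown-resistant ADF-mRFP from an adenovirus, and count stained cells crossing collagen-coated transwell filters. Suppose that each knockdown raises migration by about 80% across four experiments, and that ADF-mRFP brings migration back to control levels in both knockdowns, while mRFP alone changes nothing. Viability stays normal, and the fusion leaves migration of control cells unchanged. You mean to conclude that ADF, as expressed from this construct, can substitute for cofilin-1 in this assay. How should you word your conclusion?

The comparison carrying your claim is between cofilin-1-depleted cells given ADF-mRFP and those given mRFP alone. Both experience knockdown, adenoviral infection and fluorescent protein expression. Infection could slow cells or interfere with silencing, but either effect should also appear with mRFP alone, which changes nothing. A knockdown-resistant ADF transcript is also an unlikely decoy for the cofilin-1 silencing reagent.

A return to baseline could still be two unrelated effects cancelling, with depletion raising migration and excess ADF impairing it. However, viability is normal and the fusion does not slow control cells, which argues against a general brake. Its reversal of the ADF knockdown shows that the tagged protein works. An off-target explanation is strained too, since depleting either of two related proteins gives the same change and supplying one corrects both.

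All groups share the transwell readout, in which the stained count reflects attachment, passage and retention on the filter, with some possible contribution from proliferation. That would matter if you claimed restored cell speed or identical actin dynamics, but you claim substitution in this assay. Likewise, the adenovirus may supply much more ADF than cells normally make, so the result would not establish equal potency at native abundance. Your phrase "as expressed from this construct" already covers that.

You can state the conclusion confidently at the scope you propose: "In MTLn3 cells, depletion of ADF or cofilin-1 increased migration across collagen-coated filters by about 80% in four experiments. Knockdown-resistant ADF-mRFP, but not mRFP, restored control levels in both cases, without affecting viability or control-cell migration. Thus ADF, as expressed from this construct, can substitute for cofilin-1 in this assay."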